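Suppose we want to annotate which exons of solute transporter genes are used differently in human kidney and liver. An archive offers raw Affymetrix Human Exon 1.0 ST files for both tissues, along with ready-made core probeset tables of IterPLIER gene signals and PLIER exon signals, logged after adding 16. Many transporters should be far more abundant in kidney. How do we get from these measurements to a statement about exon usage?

An exon's signal reflects both how much its gene is expressed and how often the exon is included. To isolate inclusion, we define the splicing index as S = E - G, where E and G are the exon and gene log2 changes.

For an exon with unchanged splicing, S is zero only if E equals G. But IterPLIER gene signals tend to change more than the corresponding PLIER exon signals. As a simple approximation, write E = kG with k below 1. Then S = (k - 1)G, which is negative when the gene rises and positive when it falls, with no splicing change at all.

Accordingly, this pipeline calls about 90% of significant exons skipped in up-regulated genes and about 95% included in down-regulated genes. The error is systematic, and stricter p-values leave it in place.

The algebra also supplies a check, which is to correlate S with G across exons. Expect about -0.4 to -0.6 from this pipeline and nearly zero from RMA.

We therefore summarize the raw files with RMA at both levels, add no offset, run that check, and annotate transporter isoforms once RT-PCR confirms them.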